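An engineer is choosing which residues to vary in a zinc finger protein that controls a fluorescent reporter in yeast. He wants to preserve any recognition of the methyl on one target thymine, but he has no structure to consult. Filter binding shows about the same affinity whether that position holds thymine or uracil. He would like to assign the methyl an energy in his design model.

Each Kd reflects the whole complex after it has settled, so

observed penalty = lost methyl energy − energy regained by rearrangement.

The left side is RT ln[Kd(U)/Kd(T)]. One equation cannot fix two unknowns, and a zero could conceal around 1 kcal/mol.

A second equation comes from adding the methyl to another base. Measure T:A, U:A, C:G and 5-methyl-C:G duplexes in replicate, and calculate RT ln[Kd(C)/Kd(5-methyl-C)], with RT = 0.59 kcal/mol at 25 °C.

Either estimate reflects the native contribution only if the complex keeps its form. To check, footprint singly end-labeled T, U and methylcytosine duplexes of about 60 base pairs with DNase I, free and saturated. Compare the free patterns first. A uracil difference arising only with protein disqualifies the first estimate, while rescue beyond error with a normal footprint supports recognition, possibly through DNA shape.

Assign zero only if both estimates are negligible, binding remains specific and the footprints match. Compensation is inferred from sparse evidence, and DNase I can miss changes, so keep the assignment provisional.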